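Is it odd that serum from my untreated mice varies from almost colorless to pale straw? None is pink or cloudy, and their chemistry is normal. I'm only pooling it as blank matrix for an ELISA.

Not at all. Mouse serum normally ranges from almost colorless to pale straw, and with no pinkness or cloudiness and normal chemistry, you can pool it all. Mix gently and freeze in single-use aliquots, ideally at minus 80 degrees Celsius. Make enough for the whole study, and run the pool alongside a buffer blank on your first plate, at your sample dilution, to check for background or endogenous analyte.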